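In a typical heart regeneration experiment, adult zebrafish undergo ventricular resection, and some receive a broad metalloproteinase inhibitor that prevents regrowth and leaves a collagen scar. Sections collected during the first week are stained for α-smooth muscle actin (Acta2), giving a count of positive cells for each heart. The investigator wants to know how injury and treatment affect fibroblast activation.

An antibody labels any cell containing its target, so the count has three components:

Acta2+ cells = vascular cells (V) + Acta2+ fibroblasts (F) + other Acta2+ cells (U).

This total tracks activation only if activated fibroblasts enter F while the other terms stay fairly steady. Both conditions fail here. After resection, zebrafish fibroblasts induce postnb and fn1a/b without detectably inducing acta2, so activation need not raise F. Under the inhibitor GM6001, the added interstitial Acta2+ cells lack a col1a2 fibroblast reporter, which places essentially the whole increase in U. The procedure follows from separating these terms.

1. Distinguishing F from U requires an independent label, so stain Acta2 and nuclei in col1a2 or tcf21 reporter fish, remembering that tcf21 also marks epicardium. Include an endothelial marker such as fli1a, because endocardium also transcribes col1a2 and endothelial cells vastly outnumber fibroblasts.
2. Separating injury from treatment requires uninjured hearts alongside vehicle and inhibitor hearts at three and seven days.
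3. Remove V by excluding vessel-associated cells, whose smooth muscle serves as a positive staining control.
4. Classify about 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
5. Estimate F/(F + U) as double-positive/(double-positive + Acta2-only). Expect nearly zero, but follow your counts. Since a reporter can miss cells, confirm absent overlap with another fibroblast marker or lineage tracing.
6. Because activation can occur outside F, measure it through fibroblast abundance and postnb and fn1a/b expression within fibroblasts.

Without co-labelling, only F + U is known. Report interstitial Acta2+ cells of undetermined identity, explaining why they do not demonstrate activation. Even "myofibroblast-like" implies too much, and the count establishes neither contractility nor who made the scar.

These premises rest on expression data and first-week staining with one reporter and one nonspecific inhibitor. Measure the overlap again for cryoinjury, later stages or other treatments.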